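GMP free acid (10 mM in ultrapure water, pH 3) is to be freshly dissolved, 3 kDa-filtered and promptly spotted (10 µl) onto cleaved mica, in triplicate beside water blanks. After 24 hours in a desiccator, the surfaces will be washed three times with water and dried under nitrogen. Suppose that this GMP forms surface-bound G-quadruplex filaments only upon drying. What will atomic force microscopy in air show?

One possible confusion is that filaments already in solution could simply adsorb to the mica. Acidic GMP can self-associate, but this solution is fresh, fairly dilute and has no added alkali cations. The 3 kDa filter excludes anything much larger than two quartets, and prompt spotting leaves little time for regrowth. Pre-existing filaments are therefore unlikely, as well as contrary to the stated supposition. Drying, by contrast, raises the concentration enormously, while freshly cleaved mica supplies potassium ions that can stabilise stacked quartets.

Washing could also remove a noncovalent assembly. The drop contains 100 nmol of GMP, about 36 µg, which is roughly hundreds of monolayers over its footprint. Most of this will dissolve, usefully clearing the crust that would obscure imaging. Only a fraction of a monolayer needs to remain, and surface-bound filaments should survive brief rinses, although some may shorten or detach.

AFM should therefore show thin filaments on the GMP-treated mica, roughly 1.5 to 2.5 nm high and tens to hundreds of nanometres long, with widths exaggerated by the tip. Coverage may be patchy, and some filaments may align with the mica lattice. The water blanks should be essentially flat. These filaments would represent drying-induced stacks of G-quartets and would not imply covalent polymerisation.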